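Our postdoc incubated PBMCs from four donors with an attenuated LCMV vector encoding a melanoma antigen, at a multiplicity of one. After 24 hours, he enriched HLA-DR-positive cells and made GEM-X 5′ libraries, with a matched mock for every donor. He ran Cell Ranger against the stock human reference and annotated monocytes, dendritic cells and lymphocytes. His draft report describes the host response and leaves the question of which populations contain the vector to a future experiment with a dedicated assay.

Review: These libraries form when oligo-dT primes reverse transcription inside each droplet. LCMV RNA lacks poly(A) tails, yet it gets copied too, possibly through internal priming. Its reads then go uncounted because a human reference gives them nowhere to align. Waiting for a dedicated assay would leave the likely answer sitting in his FASTQ files.

The essential revision is to add the NP, GP, L, Z and antigen coding sequences to both the FASTA and the gene annotation, then rerun all eight samples. If the antigen closely matches a human gene, he should rely on the four viral genes. He should score cells with any vector count as positive and tabulate the positive share by donor and population, reporting depth-normalized NP among positives separately.

He can expect about one monocyte in three, substantial dendritic signal and very few lymphocytes. Mocks should be blank, but they cannot expose ambient viral RNA, so appreciable counts in exposed T cells or empty droplets call for a stricter threshold. The report should add that sensitivity is unknown and that detecting RNA does not prove productive infection.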